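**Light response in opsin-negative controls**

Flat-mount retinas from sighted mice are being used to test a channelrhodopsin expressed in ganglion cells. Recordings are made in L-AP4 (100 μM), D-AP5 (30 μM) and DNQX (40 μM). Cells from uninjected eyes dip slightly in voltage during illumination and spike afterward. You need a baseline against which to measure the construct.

Add 1 μM ACET to the bath for both control and injected retinas. This antagonist blocks GluK1 kainate receptors, through which OFF bipolar cells probably keep receiving cone signals despite 40 μM DNQX. Light withdraws that residual excitation, contaminating your baseline. Expect nearly flat controls only with ACET present, unless the cells carry melanopsin signals.

Because findings vary between labs, confirm this by comparing voltage late in 15-second steps before and after ACET, alongside time-matched recordings without it. Population spiking may look fully blocked while the dip persists.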